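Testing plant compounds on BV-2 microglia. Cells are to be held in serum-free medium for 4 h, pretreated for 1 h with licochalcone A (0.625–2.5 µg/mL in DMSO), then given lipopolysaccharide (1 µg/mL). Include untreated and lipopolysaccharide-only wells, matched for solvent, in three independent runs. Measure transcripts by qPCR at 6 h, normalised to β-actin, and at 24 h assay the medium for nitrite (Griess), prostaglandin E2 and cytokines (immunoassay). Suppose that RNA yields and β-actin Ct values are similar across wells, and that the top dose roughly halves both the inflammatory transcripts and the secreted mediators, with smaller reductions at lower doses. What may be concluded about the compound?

My first thought is whether fewer or sicker cells could explain the lower output. With a molecular weight near 338, these doses of licochalcone A are about 1.8 to 7.4 µM. Chalcones can be cytotoxic, generally at somewhat higher concentrations, and serum-free medium leaves more compound unbound, so the question is reasonable.

To halve the secreted mediators through cell loss alone, though, I would need to lose something like half the cells. If that had happened by 6 h, RNA yield would fall substantially, and β-actin would come up about a cycle later if equal fractions of each extract were used. The wells show neither. The inflammatory transcripts are also halved relative to β-actin, which simply having fewer cells would not cause.

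Could the cells die between 6 and 24 h? The RNA measurements don't cover that interval, and a viability reading at 24 h would close the gap. But the transcripts have already fallen by about as much as the mediators eventually do, so there is little left for late death to explain. I would expect substantial additional killing to push the secreted products down further.

I also wonder about a coloured phenolic compound interfering with the medium assays. However, it absorbs mainly far below the Griess wavelength of about 540 nm, and I can't see one interference producing matching reductions in nitrite, separate immunoassays and qPCR.

I would conclude that licochalcone A dose-dependently dampens the lipopolysaccharide-induced inflammatory response of BV-2 cells, by about half at 2.5 µg/mL, and that this acts at least partly through lower inflammatory mRNA levels. Cell loss is an unlikely explanation. The conclusion applies to pretreatment in this cell line, and it leaves open the molecular target, whether established inflammation can be reversed, and whether the compound works in the brain.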